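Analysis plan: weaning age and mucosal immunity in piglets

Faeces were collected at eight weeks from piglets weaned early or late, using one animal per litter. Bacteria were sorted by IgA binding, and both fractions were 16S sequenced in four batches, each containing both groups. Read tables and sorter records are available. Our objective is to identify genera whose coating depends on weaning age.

Preparation. Before any subsampling, we will store each piglet's depth ratio, R = log2(IgA+ reads / IgA− reads), and graph it by group and batch. Rarefaction equalizes totals but can leave an imprint of the original imbalance on the IgA index. Because its direction and magnitude are poorly characterized, we will estimate them from our data.

Scoring. Rarefied proportions plus a pseudocount will give index = −log(pos/neg) / log(pos × neg). Genera missing from 75% or more of any batch will be excluded.

Inference. Euclidean PERMANOVA will assess R and batch, followed by weaning group conditional on both, with permutations restricted within batch. The primary model for each genus will be index ~ weaning + R + batch + sex, with false discovery rate control and bootstrap intervals.

Interpretation. Estimates omitting R will appear alongside the primary results. Findings that fade on adjustment or on excluding zeros will be labelled doubtful. We will check whether R follows the IgA+ percentage, which could indicate a biological origin. Poor overlap in R between groups will trigger resequencing to comparable depths.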